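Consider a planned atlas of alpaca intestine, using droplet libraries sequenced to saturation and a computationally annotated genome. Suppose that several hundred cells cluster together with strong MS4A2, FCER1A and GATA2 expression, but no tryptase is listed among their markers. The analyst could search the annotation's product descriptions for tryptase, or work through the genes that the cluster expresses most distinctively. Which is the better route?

Dropout is the customary worry, but it is unlikely to hide an abundant transcript across hundreds of exhaustively sequenced cells.

The routes differ in how much they trust software-assigned identities. A gene mistaken for another may acquire both its symbol and its description, and then escapes any text search. Here, the first route could leave the analyst believing that alpaca gut mast cells make no tryptase. Horses offer a warning, as their tryptase appears under RET in EquCab3.0. Whether anything comparable affects alpacas has to be checked.

The second route allows that check. Rank the cluster's markers by fold change, select names that are out of character for mast cells, and translate their reference transcripts. Compare each product with human tryptases, seeking strong homology, about 275 residues and the conserved catalytic triad. Relabel an entry only if its protein qualifies and its expression overlaps MS4A2 and FCER1A, keeping the original symbol alongside.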